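A protein that still occupies chromosomes after the cofactors CBP and p300 are degraded seems not to need them. If it comes from an inducible introduced gene, however, the treatment can increase its production. More molecules, each binding less well, could then give an unchanged signal.

An immunologist might just as hastily blame poor antigen processing when rapamycin-treated cells draw a weaker response from T cells. Yet responses also weaken to peptides that bypass processing, possibly because the drug suppresses stimulation generally. In each assay, the treatment disturbs the means of measurement.

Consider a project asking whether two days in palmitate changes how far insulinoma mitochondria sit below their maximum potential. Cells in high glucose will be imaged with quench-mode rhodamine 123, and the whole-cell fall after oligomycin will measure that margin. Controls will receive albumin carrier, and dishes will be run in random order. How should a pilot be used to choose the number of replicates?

Sample size can wait until we know what the endpoint measures, because the probing drug acts where the signal originates. Any direct effect there will recur in every replicate, and repetition will only make the wrong answer more precise. Mitochondrial fluorescence is the hidden variable, as protein abundance and stimulatory strength were above. Oligomycin can dim it enough to account for essentially the whole apparent hyperpolarization in glucose-stimulated insulinoma cells. The project could thus be powered to detect differences in dimming.

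Protein abundance can be matched between groups, but this artifact has to be excluded spatially. Run the pilot at 60×, high-pass filter the images, and use their maximum projection over time to select nuclear regions untouched by mitochondria. Read potential from those regions in unfiltered, background-subtracted frames, and track mitochondrial fluorescence separately. Base replicate numbers on the nuclear step's variation across independent cultures and the smallest difference worth detecting, allowing that the control step may be zero. Since palmitate could alter mitochondrial content or starting potential, confirm any nuclear difference with calibrated, nonquenching TMRM.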